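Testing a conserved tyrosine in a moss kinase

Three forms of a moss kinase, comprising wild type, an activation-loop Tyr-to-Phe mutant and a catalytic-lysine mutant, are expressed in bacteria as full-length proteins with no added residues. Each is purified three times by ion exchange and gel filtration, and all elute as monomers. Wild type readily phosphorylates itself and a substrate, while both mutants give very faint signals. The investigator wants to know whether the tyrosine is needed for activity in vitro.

Compare the mutant directly with wild type, using the preparations already in hand. Extra constructs are called for when a verdict rests on a fusion protein, because a partner such as GST or MBP can alter a mutant's behaviour while leaving wild type active. These proteins have no partner and never had one, so they cannot even carry a folding difference left over from a cleaved tag. The ordinary analysis applies.

1. Determine the concentration of each preparation, and use the same molar amount of kinase in every reaction.
2. Run time courses for autophosphorylation and substrate phosphorylation together, keeping buffer, ATP and temperature identical. Take rates from the linear portion.
3. Use the catalytic-lysine mutant as the inactive baseline. For each reaction, relative activity equals (tyrosine-mutant rate − baseline rate)/(wild-type rate − baseline rate).
4. Calculate this separately for the three independent purifications, and report the mean, the spread and the detection limit.
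5. If the values are consistently near zero, as the faint signals suggest, conclude that the tyrosine is required for activity in vitro under these conditions, in that phenylalanine cannot replace it. If measurable activity remains, report the size of the reduction.

This answers the question asked. It does not explain why the residue matters, since its hydroxyl group might form a structural contact or accept a phosphate. A claim that it is phosphorylated would need direct detection, for example by mass spectrometry.

A claim about the living moss would likewise be a separate experiment, in which the mutant is expressed from its own promoter in a null line and compared with a wild-type rescue at similar protein abundance. The biochemical result can be reported without waiting for either extension.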